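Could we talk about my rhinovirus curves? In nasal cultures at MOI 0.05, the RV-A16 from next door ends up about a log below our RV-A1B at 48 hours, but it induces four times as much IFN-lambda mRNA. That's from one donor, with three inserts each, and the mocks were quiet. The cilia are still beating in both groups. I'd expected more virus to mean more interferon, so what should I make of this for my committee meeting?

Your result is plausible, and nothing here suggests a failed experiment. Interferon depends on how well a virus is sensed and how well it suppresses signalling, as well as on its abundance. RV-A16 might trigger a stronger response that then limits its growth. It might also have peaked earlier, or infected different cells, since it uses ICAM-1 whereas RV-A1B uses the LDL receptor family.

The main confounder is that the stocks come from different labs. Defective genomes, carried-over cell material or different titration methods could each produce this pattern. Retitre them together, compare RNA copies per infectious unit and include UV-inactivated controls. Induction that survives UV points to something in the preparation. An MOI of 0.05, or even 0.01, may still let defective genomes coinfect cells, cutting yield while inducing interferon. The threshold varies by virus and stock, so compare both at 0.001, 0.01 and 0.1, checking that the lowest dose infects every insert. A deficit only at higher doses suggests a stock effect, while one at every dose supports a strain difference. If the stocks differ, regrow both at low MOI from early or plaque-purified seed and purify them identically.

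For the committee, show the individual inserts and say, "In one donor at one dose, RV-A16 yielded less virus but more IFN-lambda mRNA, and I'm checking the stocks and testing whether interferon explains the growth difference." Propose at least three donors, infected at the lowest reliable dose and sampled at 8, 24, 48 and 72 hours, with and without a JAK inhibitor such as ruxolitinib. If that closes the gap, it supports interferon restriction. If the gap persists, look at entry or replication.

If you saved the basolateral medium, an IFN-lambda ELISA could strengthen the slide before the meeting.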